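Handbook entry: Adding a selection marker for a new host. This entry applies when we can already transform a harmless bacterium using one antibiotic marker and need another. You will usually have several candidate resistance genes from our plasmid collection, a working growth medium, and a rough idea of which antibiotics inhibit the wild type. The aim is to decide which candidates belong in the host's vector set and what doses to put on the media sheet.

1. Express each candidate from a strong promoter on a plasmid maintained by the proven marker, so that weak expression or plasmid loss is unlikely to explain failure.
2. Test related drugs from the start, such as carbenicillin alongside ampicillin for a β-lactamase. This matters most, because a gene that fails with its namesake antibiotic may work with an analogue.
3. Titrate each drug separately at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with marked and control strains sharing each plate. Doses do not transfer between analogues, and coarse steps can skip a narrow window.
4. Record the lowest dose that fully inhibits the control and the highest that supports the marked strain. These bound the window. If both stop together, subdivide the interval below.
5. Repeat in broth, because protection can appear there despite failing on agar.
6. Plate fresh transformants beside a no-DNA control and confirm the plasmid, because dense spots overstate resistance.
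7. Report each drug and medium separately, marking untested combinations, so that nobody discards a usable gene. If all fail, try another gene against the same drug.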